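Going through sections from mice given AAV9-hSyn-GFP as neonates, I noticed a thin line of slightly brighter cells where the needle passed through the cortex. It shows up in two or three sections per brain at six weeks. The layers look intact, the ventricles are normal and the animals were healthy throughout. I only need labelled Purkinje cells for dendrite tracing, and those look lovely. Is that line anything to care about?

No, not for your experiment. That line is almost certainly the needle track, where a little virus leaked back along the needle and gave the neighbouring cells a higher dose. It's common after neonatal injections, and a narrow trace across two or three sections, with intact layers and normal ventricles, doesn't suggest meaningful damage.

Your Purkinje cells are well away from a track through the cerebral cortex, so there's no reason to exclude these animals, add stains or change the injection. Go ahead with the tracing.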